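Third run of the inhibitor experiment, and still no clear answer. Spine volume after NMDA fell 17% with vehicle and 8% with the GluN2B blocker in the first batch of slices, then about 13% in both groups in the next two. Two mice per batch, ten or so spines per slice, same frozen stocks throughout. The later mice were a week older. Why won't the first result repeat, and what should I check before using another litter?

Most likely the first result was sampling noise. With two mice per batch, a nine-point gap can easily arise by chance, and spines from one animal aren't independent. Check which blocker you used, too. With Ro 25-6981, and probably ifenprodil, I'd expect no effect, because they reduce current while shrinkage depends on agonist binding to GluN2B. Age comes next, since GluN2B's contribution falls over the first postnatal weeks, followed by stock degraded through repeated thawing.

Before using another litter, reanalyze all three runs blind and plot the drug versus vehicle difference for each mouse. If you used Ro or ifenprodil, switch to the glutamate-site antagonist conantokin-G, at 2 µM for 40 minutes beforehand and throughout. If you already use it, compare old and fresh blocker on NMDA receptor currents in a colleague's spare young slices. If only the fresh one works, replace your stock.

Then fix age within two or three days, pair treatments within each mouse, and size one experiment from your observed variance. Your pooled effect is only about three points, so decide whether that's worth chasing before repeating with the same blocker.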